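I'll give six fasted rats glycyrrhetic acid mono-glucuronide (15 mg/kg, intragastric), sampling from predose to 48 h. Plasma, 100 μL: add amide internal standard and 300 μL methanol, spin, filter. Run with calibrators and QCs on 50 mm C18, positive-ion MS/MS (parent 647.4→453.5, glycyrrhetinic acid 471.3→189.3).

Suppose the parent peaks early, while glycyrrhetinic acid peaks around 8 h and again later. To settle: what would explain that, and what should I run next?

An early parent peak fits absorption of some intact glucuronide from the upper gut. The remainder takes hours to reach the caecum and colon, where bacterial β-glucuronidase releases the more permeable glycyrrhetinic acid, explaining a peak around 8 h. The liver then conjugates this acid and excretes it in bile, allowing another round of bacterial hydrolysis and absorption.

One analytical risk is that a glucuronide can lose its sugar in the ion source, producing m/z 471.3 and registering as glycyrrhetinic acid. This requires coelution, however, and the less polar aglycone should elute later even on a short C18 column. Interference from the parent would also follow its early peak, so it cannot reasonably explain two late rises. A parent-only injection and the retention times in late samples would confirm this.

The more serious alternative is a second wave of absorption without biliary recycling. Returning food to fasted rats can move retained dose into the caecum, and coprophagy can reintroduce excreted compound. Either would have to deliver enough material to outpace elimination well after the first peak. That is possible, and plasma curves alone cannot exclude it, but the extensive biliary excretion of glycyrrhetinic acid conjugates makes recycling more likely.

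The best explanation is therefore bacterial hydrolysis followed by enterohepatic recirculation. Next, give the same dose to bile-duct-cannulated rats with bile diverted and to controls with bile returned, fixing the refeeding time and preventing coprophagy. Replace bile salts in the diverted group so that poor solubilization does not mimic interrupted recycling. Assay plasma, and assay bile before and after deconjugation. Recycling predicts abundant biliary conjugates and loss of the later peak, with the first metabolite peak retained, though perhaps smaller. Incubating the parent anaerobically with fresh and heat-inactivated caecal contents would test the bacterial step.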